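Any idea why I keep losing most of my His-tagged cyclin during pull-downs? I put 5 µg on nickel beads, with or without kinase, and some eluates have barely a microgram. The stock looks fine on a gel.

Most likely it's washing off. Try three quick washes with 10 to 20 mM imidazole at pH 7.5 to 8, without EDTA or DTT (check the kinase buffer too).

Run equal proportions of input, unbound, washes, eluate and beads boiled in SDS to find it. Cyclin in the unbound fraction means poor capture, so use more beads or bind longer. Cyclin left on the beads means incomplete elution or aggregation, so try 300 mM imidazole and work cold with 300 mM NaCl and 10% glycerol.

Check whether the poor eluates are the ones without kinase. A partner can stabilize cyclin or help retain it, which would skew anything normalized to that band. If recovery stays uneven, switch to biotinylated cyclin on streptavidin.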